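Beads coated with a malaria surface protein need far more antibody than live parasites do before white blood cells engulf them. The parasite's crowded, repetitive coat possibly captures antibody better, though the two assays are also handled differently.

Gephyrin, a synaptic scaffold, shows a related pattern. Its purified trimers form no complex with collybistin that survives a sizing column in plain buffer. Larger oligomers do, as do trimers given brain lipids, probably because assembly needs a gephyrin self-contact that trimers suppress.

Both simplified preparations contain the right molecule but lack its natural arrangement, and both undersell it.

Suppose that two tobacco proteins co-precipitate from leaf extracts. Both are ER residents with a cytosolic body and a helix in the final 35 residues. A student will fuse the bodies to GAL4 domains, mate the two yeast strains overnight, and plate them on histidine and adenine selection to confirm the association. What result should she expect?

She is replacing an assembled system with loose parts, which can remove supporting contacts and make real binding look weak.

| Case | Simplified form | Omitted context |
|---|---|---|
| Antibody | Protein on beads | Native coat |
| Gephyrin | Trimers in buffer | Larger oligomers or lipids |
| Two-hybrid | Cytosolic bodies | Anchors and ER membrane |

Her plates could be blank even if the proteins bind, wrongly casting doubt on the co-precipitation. The anchor regions may make contacts or align the partners, although not every pair need depend on them.

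Changing a dose or adding lipid is not the remedy here, because the missing part must be cloned back. Intact tail-anchored ER proteins can activate ordinary GAL4 reporters selectively, and anchor deletion can silence them. She should:

- Use full-length proteins as her primary constructs, with N-terminal GAL4 domains and native stop codons.
- Compare both intact, each singly truncated and both truncated, in both orientations.
- Include empty vectors and an unrelated tail-anchored ER protein.
- Infer anchor dependence if only the intact pair grows, the controls are negative and the deletions are expressed.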